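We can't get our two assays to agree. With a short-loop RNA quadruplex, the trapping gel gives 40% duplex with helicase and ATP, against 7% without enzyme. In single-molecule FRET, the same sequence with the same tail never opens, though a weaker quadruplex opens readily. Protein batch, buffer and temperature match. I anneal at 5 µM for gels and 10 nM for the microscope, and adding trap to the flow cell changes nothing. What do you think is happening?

I suspect the two assays contain different structures. Short-loop G-rich RNA readily forms dimers and larger assemblies at 5 µM, whereas annealing at 10 nM favours a very stable monomer. The helicase may be acting on the multimers, which also offer several loading tails, while the monomer resists it. Both give the same trapped duplex, so multimers could supply the entire 40%. Your weaker quadruplex shows that the enzyme works in the flow cell, and the trap result argues against capture alone explaining the difference.

I would test it in this order:

1. Requantify your existing gels, with and without enzyme. Monomer usually runs fastest, then duplex, then multimers. Express each as a fraction of the whole lane and calculate monomer unfolding as 1 − m(t)/m(0), where m is the monomer fraction. If m stays flat while the slow bands shrink, your two assays agree.

2. Anneal the gel substrate at 10 nM, 500 nM and 5 µM, then assay all three at the same final concentration, say 2 nM, each with an enzyme-free control. Activity that rises with annealing concentration strongly implicates multimers. Dilute before heating, because they can survive dilution for a long time.

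3. Run those preparations without trap on a native gel, with 10 to 25 mM KCl in both gel and buffer. Look for slower bands or material in the wells, which should diminish after annealing in lithium if they are quadruplex multimers. Assaying the fast and slow bands separately after cold elution is the most direct confirmation.

4. If annealing concentration makes no difference, put the actual FRET construct through the gel assay, with and without streptavidin. Loss of activity would implicate the dyes, handle or tether, so move the dye or lengthen the spacer.

5. If that construct works on the gel after dilute annealing, consider openings that the microscope misses. Brief ones need faster frames, while rare ones may come after the dyes bleach. Incubate with enzyme, ATP and trap in the dark for the full gel reaction time, then image fresh fields. Use preformed duplex to check that your analysis doesn't discard the product as donor-only molecules.

If multimers are responsible, use dilute-annealed or purified monomer in both assays, and don't report the 40% as intramolecular unfolding. Lowering the potassium stepwise should then show whether the monomer is simply too stable for the enzyme.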